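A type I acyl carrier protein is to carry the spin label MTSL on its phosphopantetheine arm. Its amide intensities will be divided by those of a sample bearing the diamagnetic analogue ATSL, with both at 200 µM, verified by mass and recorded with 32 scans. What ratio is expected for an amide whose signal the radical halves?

The calculation credits every difference to the radical, yet the attached group changes too. Attachments can redistribute a molecule among its states by helping or hindering contacts. Thus a dye can disfavour one of two orientations in which proteins bind, although binding remains tight.

Here, redistribution would affect the denominator. If the reference peak splits about evenly, using one component turns the expected 0.5 into roughly 1, and a nearby amide seems remote.

ATSL can cause just this doubling, at the most informative peaks and with only one mass present. It restricts the arm in two long-lived, probably docked states, though how widely is unknown. To obtain the true ratio, record the MTSL sample, reduce it with fivefold excess ascorbic acid for two hours at 25 °C, check pH and peak recovery, and record it again as the reference.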